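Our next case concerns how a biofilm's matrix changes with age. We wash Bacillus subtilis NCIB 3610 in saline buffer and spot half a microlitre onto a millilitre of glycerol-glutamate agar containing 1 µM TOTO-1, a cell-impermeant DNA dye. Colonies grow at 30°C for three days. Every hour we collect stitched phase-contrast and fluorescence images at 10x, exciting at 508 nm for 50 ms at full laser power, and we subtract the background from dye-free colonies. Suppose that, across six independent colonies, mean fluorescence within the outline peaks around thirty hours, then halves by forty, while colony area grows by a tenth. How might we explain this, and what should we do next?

A tenth more area would dilute a fixed signal by only about 9%, so your integrated fluorescence has really fallen by roughly 45%.

Full laser power makes photobleaching worth considering, but the decline spans only ten exposures, or half a second per field. Halving the signal would require about 7% loss per exposure, which is improbable at 10x, particularly since fluorescence rose under the same illumination. Exhausting the nanomole of dye would tend to give a plateau, because TOTO-1 stays tightly bound. Thickening could obscure some signal, but halving it in ten hours would require a marked change in opacity, which your transmitted images should reveal.

The likeliest explanation is that extracellular DNA accumulates early and is then removed, probably by secreted nucleases. I would next image deletions of nucB, yhcR and nucA, singly and combined, expecting fluorescence to persist when the responsible enzymes are missing and the decline to return on complementation. Alongside that, quantify cell-free matrix DNA at thirty and forty hours, test colony extracts for DNase activity, and use your existing images to map where the loss begins.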